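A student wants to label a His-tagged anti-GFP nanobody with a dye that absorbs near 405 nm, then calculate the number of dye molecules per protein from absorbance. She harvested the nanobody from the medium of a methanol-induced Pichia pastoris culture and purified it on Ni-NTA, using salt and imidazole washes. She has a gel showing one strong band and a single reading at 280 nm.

**1. What must she measure before labeling?**

She needs a full spectrum against elution buffer. Proteins secreted by Pichia can carry a tightly bound yellow pigment that gels miss. Its broad peak near 400 nm would be counted as dye and could inflate her ratio. If that peak is absent, no pigment removal is needed.

**2. How should she remove any pigment she finds?**

She should wash the immobilized nanobody with the detergent lauryldimethylamine N-oxide (LDAO), because even 1 M NaCl or Triton X-100 leaves the pigment attached. She loads PBS-dialyzed medium onto Ni-NTA and works in 20 mM Tris, 150 mM NaCl, pH 8.0. She applies 20 column volumes (CV) with 20 mM imidazole, **20 CV with 1% LDAO and 30 CV without detergent**, then elutes with 300 mM imidazole.

**3. When can she proceed?**

Absorbance from 350 to 500 nm should be undetectable. Since the evidence covers only a few related nanobodies, she should also check the wash for protein by SDS-PAGE and compare GFP binding with that of untreated material.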